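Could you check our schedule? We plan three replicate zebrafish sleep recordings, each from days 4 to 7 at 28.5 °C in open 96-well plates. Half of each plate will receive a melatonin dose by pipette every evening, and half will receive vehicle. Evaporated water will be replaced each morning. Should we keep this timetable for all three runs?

Keep it. Wells that dry and are refilled expose larvae to rising and falling salt, a possible reason for their reportedly weaker behavior. When a plate can go untouched, I avoid that by sealing it with optical film and discarding wells with bubbles.

Sealing only works if the film stays on for the whole recording, however, and you must reach every well each evening. For experiments that need access, an open plate with daily water replacement is the appropriate method. Your vehicle group shares the evaporation and handling, so it gives the right comparison. Refill and dose both groups alike, and run the three replicates as planned.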